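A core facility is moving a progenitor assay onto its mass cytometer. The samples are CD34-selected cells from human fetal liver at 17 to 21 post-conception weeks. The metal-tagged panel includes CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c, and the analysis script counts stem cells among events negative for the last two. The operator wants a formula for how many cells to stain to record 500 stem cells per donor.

Begin with how a cell becomes a counted event. Of N starting cells, a fraction v is viable, a fraction p of those is CD34+, and a fraction r survives processing and is recorded. If s is the stem phenotype's share of CD34+ cells, the expected count is Nvprs.

The script then rejects some fraction L of these stem cells, leaving E = Nvprs(1 − L). Therefore, N = E/[vprs(1 − L)].

Habit sets L to zero, on the reasoning that CD66c belongs to a few granulocyte precursors. In liver of this age, however, CD66c and CD33 both extend over much of the CD34+ compartment. That is a property of the cells, so metal tags do not remove it. If L were one half, the required input would double. Worse, the reported stem cell frequency would be halved however many cells were acquired.

L must therefore be measured:

1. Stain an Fc-blocked pilot with one metal per marker, including adult blood mononuclear cells as an intensity reference.
2. Locate background using fetal metal-minus-one controls. A broadly stained population may offer no negative peak.
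3. Transform counts with asinh(x/5), checking that background forms one peak. Build a shared UMAP from equal numbers of live singlets per sample, and confirm that fetal clusters include several donors.
4. Display both markers over CD34+CD38−CD45RA− cells, especially those carrying CD90 and CD49f. Verify overlap on each donor's biaxial plots and record intensities.
5. Compute L as stem cells positive for either marker divided by all stem cells. Count this directly, because multiplying negative fractions assumes independence.
6. Unless L is negligible, delete both exclusions and use N = 500/(vprs). If double-negative stem cells also need 500 events, retain the factor (1 − L).

Support for this expression pattern is narrow and supplies no standard L. Check doubtful staining by titration and a second clone. Establishing commitment or engraftment requires functional tests on separately sorted cells.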